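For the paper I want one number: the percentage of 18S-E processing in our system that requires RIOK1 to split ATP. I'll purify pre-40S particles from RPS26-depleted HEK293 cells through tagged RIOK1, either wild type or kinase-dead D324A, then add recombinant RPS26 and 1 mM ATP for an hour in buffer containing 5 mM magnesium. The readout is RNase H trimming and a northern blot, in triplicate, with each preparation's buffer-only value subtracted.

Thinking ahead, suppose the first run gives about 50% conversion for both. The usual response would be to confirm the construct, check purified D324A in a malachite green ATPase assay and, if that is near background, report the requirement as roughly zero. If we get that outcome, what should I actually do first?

Let's ask what equal conversion would establish. A mislabelled construct could explain it, but sequencing would leave the harder questions open. So would malachite green, because it measures repeated turnover by free protein, whereas a particle may need only one hydrolysis event in an hour. A mutant that looks dead in that assay might still manage it on the ribosome.

Now we can go through the reaction. RNase H cuts RNA, but only after extraction, and our subtraction covers both its background and any 18S already present. Magnesium supports the nuclease NOB1 as well as RIOK1, and ATP binds magnesium, but going from 5 to roughly 4 mM free is unlikely to switch cleavage on. RPS26 may itself push the particle towards cleavage, and a buffer-only blank cannot separate its effect from that of ATP.

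The ATP matters most. We add it as fuel for tagged RIOK1, but it is also a ligand that can change conformation without being split, and it feeds anything else that copurifies, potentially including endogenous RIOK1. So equal conversion could mean that hydrolysis is unnecessary, or that it is necessary and still happening in the mutant preparation. And if only half the particles are competent, 50% could be a ceiling that both reach at very different speeds. We haven't shown any of these, but they give very different answers for the paper.

So first we should repeat the reaction on both particle preparations with RPS26 throughout, comparing ATP, no nucleotide and nonhydrolysable AMP-PNP, and sampling at, say, 5, 15 and 60 minutes. If rates match throughout, roughly zero is defensible for this in vitro step. If AMP-PNP substitutes for ATP but omission fails, binding is probably enough. If D324A particles need hydrolysable ATP, or are slower than wild type, we cannot report zero. I'm confident this is the right first experiment, and we should hold the percentage until we have it.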